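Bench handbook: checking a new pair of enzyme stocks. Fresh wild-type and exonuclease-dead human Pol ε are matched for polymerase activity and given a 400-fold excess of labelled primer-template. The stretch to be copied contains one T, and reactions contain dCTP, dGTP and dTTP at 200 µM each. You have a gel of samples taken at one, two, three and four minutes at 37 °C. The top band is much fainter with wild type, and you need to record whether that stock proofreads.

This comparison can mislead when the stall site is C, which both enzymes cross about equally, or when dNTPs are near physiological levels. Here the site is T and the nucleotides are at 200 µM, so read the gel as usual.

1. Quantify the stalled and full-length bands. Leave out unextended primer, because it never reached the T.
2. Calculate percent bypass as 100 × full-length / (full-length + stalled), which cancels loading differences.
3. Check that products build up, ample primer remains and the percentage is steady. If it rises, repeat with less enzyme or time, because stalled products are probably being rebound.
4. Average the four values for each stock, since each estimates the same quantity.
5. Record clearly lower wild-type bypass as evidence of proofreading. An active exonuclease removes wrong bases before they are extended.

Results are mixed between laboratories and few sequence contexts have been examined, so check that the gap holds at every time point on your template. No redesign is needed.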